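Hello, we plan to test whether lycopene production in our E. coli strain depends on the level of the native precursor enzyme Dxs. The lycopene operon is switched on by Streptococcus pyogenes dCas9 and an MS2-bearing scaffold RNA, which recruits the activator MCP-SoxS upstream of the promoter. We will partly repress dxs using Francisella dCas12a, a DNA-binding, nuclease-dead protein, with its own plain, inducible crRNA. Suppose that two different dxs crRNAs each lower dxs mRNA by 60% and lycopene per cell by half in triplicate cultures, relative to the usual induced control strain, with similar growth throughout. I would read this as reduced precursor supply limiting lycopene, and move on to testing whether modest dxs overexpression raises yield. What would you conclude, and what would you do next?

The main question is whether your repression system could lower lycopene by some route other than dxs, so I would start with what it shares with the activator. A second guide can compete for dCas9 and weaken activation, which would mimic your result with any spacer, although results on this competition differ between labs. Here, however, the crRNA loads into dCas12a, and the two proteins recognise different RNA handles. A plain crRNA also has no MS2 hairpin, so it should neither soak up MCP-SoxS nor carry it to dxs. That explanation drops out.

Nuclease-dead Cas12a normally retains its RNA-processing activity, but this is directed at its own repeat, and there is no reason to expect that repeat in your scaffold RNA. Expression burden or the inducer could lower pigment, but the control is also induced and growth is similar, which makes these poor explanations for a halving. An off-target effect would have to give the same result with two different spacers.

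Dxs also feeds thiamine, vitamin B6 and essential isoprenoid synthesis, so repression could make the cells generally sick. Again, the matched growth argues against that, and measuring lycopene per cell excludes a simple difference in biomass.

Both guides do share a locus. I know from the E. coli gene arrangement that dxs follows ispA, which encodes farnesyl diphosphate synthase, in one operon, so some effect on the neighbouring message is possible. But a block within dxs lies downstream of ispA, and the measured fall in dxs mRNA is enough to account for the phenotype. Even a contribution from IspA would still mean reduced precursor supply, and your next experiment probes Dxs directly.

I would therefore conclude, with good confidence, that lowering dxs expression limits lycopene through precursor supply. This does not guarantee a gain above the native level, since another step may then become limiting, although Dxs is a well-known bottleneck in this pathway and I think an increase is likely. Go ahead with the modest overexpression as planned.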